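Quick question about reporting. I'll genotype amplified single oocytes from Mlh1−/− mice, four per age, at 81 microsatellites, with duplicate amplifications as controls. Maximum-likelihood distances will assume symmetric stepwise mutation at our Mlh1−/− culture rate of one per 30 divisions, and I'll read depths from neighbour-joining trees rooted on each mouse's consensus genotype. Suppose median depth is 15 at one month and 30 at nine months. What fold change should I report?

Report about a twofold increase in median estimated depth between one and nine months.

The thing I'd pause over is that one mutation per 30 divisions comes from culture, and the rate in a living mouse could well be different. But where does that number enter? The genotypes tell you how much mutation has accumulated, and the rate just converts that into divisions. In a stepwise model at such a low rate, the likelihood depends essentially on rate multiplied by divisions, so changing the rate rescales all the distances together. Neighbour joining then gives the same tree with proportionally longer or shorter branches.

So if the true rate were half your assumed value, the depths would be 30 and 60. If it were double, they would be 7.5 and 15. The ratio is two either way. To change it, you'd need different rates in the lineages sampled at the two ages, which a shared calibration error doesn't give you. And your depths correspond to roughly 0.5 and 1 mutation per locus, a range the stepwise model handles comfortably, so saturation isn't distorting things either.

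I'd write, "Median estimated oocyte depth increased twofold, from 15 divisions at one month to 30 at nine months, assuming one mutation per locus per 30 divisions." Show the four mouse medians at each age and base the interval on mice. The absolute depths depend on the culture calibration, but the fold change doesn't.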